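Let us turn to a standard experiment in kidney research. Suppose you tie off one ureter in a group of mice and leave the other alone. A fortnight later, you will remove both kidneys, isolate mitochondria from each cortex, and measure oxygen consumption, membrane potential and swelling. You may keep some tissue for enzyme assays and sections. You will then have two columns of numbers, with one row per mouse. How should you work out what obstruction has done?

Each of those numbers arises as a normal value plus whatever change that kidney has undergone in a mouse with a blocked ureter. Both columns contain such a change. When you subtract them, you get (obstructed − sham) − (contralateral − sham), where sham means an animal given the operation without the tie. You recover the full effect only if the second bracket is zero.

Here it is far from zero. On succinate, mitochondria from the opposite kidney lose about half their ADP-stimulated respiration and about half their depolarization in response to ADP. Most endpoints will still separate the sides, but a shared deficit looks smaller than it is and sometimes disappears. You can be misled in the other direction too, since mitochondrial glutathione peroxidase and cytosolic catalase activities rise only in the opposite kidney.

Nobody knows what causes the mitochondrial defect. It might be a circulating signal, or the preparations might survive isolation differently. The kidney itself is certainly altered, because its sections show extra tubular apoptosis, proliferation and lipid peroxidation.

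So, first, include shams harvested at the same time, ideally from the matching side. Second, run succinate plus rotenone alongside pyruvate plus malate, which misses the deficit. Third, report swelling as absolute absorbance at 520 nm at equal protein concentration, including the value before calcium, because normalizing erases baseline gaps. Fourth, compare all three groups for every endpoint. Normal yield or normal steady potential cannot vouch for anything else. Finally, let the opposite kidney stand in only where its confidence interval against sham excludes a meaningful change for that endpoint and time.

The impairment is established for isolated cortical mitochondria from male BALB/c mice at day 14, so check other animals, durations or intact tissue against shams yourself. For our experiment, add a third column of shams and measure the effect from there.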